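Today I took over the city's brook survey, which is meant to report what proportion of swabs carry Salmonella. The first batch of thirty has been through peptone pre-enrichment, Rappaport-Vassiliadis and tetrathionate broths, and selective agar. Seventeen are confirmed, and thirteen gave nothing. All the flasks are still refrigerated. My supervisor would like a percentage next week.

Those thirteen aren't finished. Salmonella from water can fail in both broths yet grow from the pre-enrichment itself, so seventeen may be an undercount.

I'll put a loopful from each of their flasks directly on XLT-4 now, check after 24 and 48 hours at 37°C, and verify suspects by PCR. Every confirmed swab joins the seventeen before I divide by thirty. Only the remainder get marked "not detected."

This hasn't been widely tested, and recovery can shift with season, so I'll repeat it for every batch and track what it adds.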